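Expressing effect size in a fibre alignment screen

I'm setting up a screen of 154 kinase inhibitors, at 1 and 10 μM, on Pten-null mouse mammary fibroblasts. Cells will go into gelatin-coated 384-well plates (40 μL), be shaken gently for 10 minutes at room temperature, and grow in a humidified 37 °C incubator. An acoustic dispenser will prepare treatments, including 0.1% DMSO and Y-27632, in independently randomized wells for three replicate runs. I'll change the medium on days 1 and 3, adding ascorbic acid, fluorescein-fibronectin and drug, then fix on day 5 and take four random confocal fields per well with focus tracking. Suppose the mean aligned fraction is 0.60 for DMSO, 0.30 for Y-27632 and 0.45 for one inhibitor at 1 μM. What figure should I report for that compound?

The compound lowers the aligned fraction by 0.15, while Y-27632 lowers it by 0.30. Before scaling one to the other, it is worth asking whether plate position could account for the difference. Five days in 40 μL allows some edge evaporation, and seeding or focus can vary across a plate. To create this result, though, position would have to shift alignment by half your control window and affect the same compound across three independently randomized layouts. Humidification and medium changes limit evaporation, focus tracking limits imaging drift, and randomization turns what remains mostly into scatter. Position is therefore unlikely to explain the mean, and a plate map of your DMSO wells would reveal any gradient that large.

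A kinase inhibitor could also lower alignment by reducing cell number or matrix deposition. That would need a substantial thinning of the cell layer or fibronectin network, which should be visible in the wells and images you already have. Nothing you describe suggests it, and it would affect the mechanism you assign to the hit more than the calculation.

I would report 50% inhibition of alignment relative to the Y-27632 control at 1 μM, calculated as 100 × (0.60 − 0.45)/(0.60 − 0.30). This sets DMSO at 0% and Y-27632 at 100%, which suits the screen because even randomly oriented fibres give a nonzero aligned fraction. Calculate it against each plate's own controls, then average across the three runs and give the raw fractions alongside it. The same data represent an absolute drop of 0.15, or a 25% reduction from DMSO, so state the scale explicitly. The 50% means half the effect of Y-27632 and does not establish an IC50 of 1 μM, since the compound's own maximum effect may differ.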